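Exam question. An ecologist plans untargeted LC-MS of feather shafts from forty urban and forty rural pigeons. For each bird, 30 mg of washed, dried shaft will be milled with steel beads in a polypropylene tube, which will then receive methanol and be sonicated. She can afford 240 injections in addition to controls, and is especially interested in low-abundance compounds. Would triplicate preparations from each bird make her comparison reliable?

Model answer. Every replicate would share one step, in which a container is abraded and then filled with solvent. Worn plastic releases contaminants into organic solvent, and an error built into each preparation is repeated by replication. Averaging reduces scatter but leaves that bias in place.

With hair, steel beads scratch even high-quality tubes, and methanol extracts material that raises the background and can suppress analytes. Feather shaft is similarly hard and dry, so the same should be suspected. Three preparations could then agree closely while all missing the faint compounds she cares about, and she might confidently conclude that town and country birds are alike. Removing blank features afterwards would not reveal what had been suppressed.

She should settle the preparation before spending injections on triplicates. After milling, the dry powder should be moved, without the beads, to a clean, tared tube and weighed, and only then given 1 mL of methanol. The milling tube should be neither scraped nor rinsed. Recovery will vary between preparations, so each must be normalized to its own transferred mass, or uneven losses will inflate the replicate variance. A short pilot comparing milled-tube blanks with mock-transfer blanks, by feature count and total signal, should show how much her tubes contribute. She should also examine feather extracts for polymer series, since loaded tubes may wear differently from empty ones.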